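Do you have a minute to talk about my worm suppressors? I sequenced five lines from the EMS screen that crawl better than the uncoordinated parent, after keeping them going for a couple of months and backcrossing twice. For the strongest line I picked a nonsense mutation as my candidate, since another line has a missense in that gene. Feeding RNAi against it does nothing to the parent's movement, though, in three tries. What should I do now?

Don't drop the candidate yet, but switch to a genetic test. Most C. elegans neurons respond poorly to feeding RNAi, so a negative says little about a movement suppressor. I'd use CRISPR to put the same stop into the unmutagenized parent and score two independent edits. If they crawl better, you have your gene.

Failed knockdown is my first guess, but a passenger mutation is a close second. EMS leaves hundreds of variants, many survive two backcrosses, and two hits among five lines can be chance, especially in a large gene. Less likely, the truncated protein does something that knockdown can't mimic, particularly if the stop is in the last exon.

While the reagents are coming, cross each of the two lines to the parent to check that suppression is recessive, then cross them to each other. Suppressed cross progeny point to the same gene. Keep the original unc mutation homozygous in the animals you score, and use a fluorescent marker to distinguish cross from self progeny. If Unc males won't mate, use heterozygous males and genotype afterward.

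From the strongest line's cross to the parent, also single out 20 to 50 well-suppressed F2s, confirm that they breed true, and genotype the stop. A recessive causal allele should be homozygous in essentially all of them, versus about a quarter for an unlinked passenger. Save those worms, because if the candidate fails, sequencing them as a pool will map the real suppressor. Far fewer suppressed F2s than a quarter would suggest multiple loci, which is plausible after months of propagation.

Today, recheck all five genomes for second changes in the unc gene itself and, if your original allele is a nonsense, for smg or tRNA suppressors. Freeze the lines too, and score everything blind with thrashing counts on staged young adults. If CRISPR isn't available, cross in an existing null, or repeat the RNAi in a background expressing sid-1 in neurons, with a neuronal positive control.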